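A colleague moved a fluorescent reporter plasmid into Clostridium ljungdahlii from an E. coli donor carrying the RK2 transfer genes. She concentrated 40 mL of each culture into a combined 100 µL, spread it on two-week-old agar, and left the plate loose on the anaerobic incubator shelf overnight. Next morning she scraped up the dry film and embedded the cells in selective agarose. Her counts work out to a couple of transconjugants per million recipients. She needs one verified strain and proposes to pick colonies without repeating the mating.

Her proposal is sound. The frequency may look poor, but it is about what this transfer normally delivers.

A mating of this kind deserves repeating when few colonies appear and the cells spent the night wet, as happens with fresh agar, a large suspension volume or bagged plates. Liquid probably keeps donor and recipient from staying in contact. Starting with only a millilitre or two of recipient also leaves little chance of catching so rare an event. She, however, put a large harvest onto aged agar in 100 µL and collected a dry film. There is no moisture problem to correct, and no reason to spend time on further drying treatments.

She should pick several well-separated colonies, purify them under selection, and check that no donor remains. She should then extract DNA from each, recover the plasmid into E. coli, and compare its restriction digest with that of the original construct. A pure clone with the expected pattern can be frozen and used for the reporter work.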